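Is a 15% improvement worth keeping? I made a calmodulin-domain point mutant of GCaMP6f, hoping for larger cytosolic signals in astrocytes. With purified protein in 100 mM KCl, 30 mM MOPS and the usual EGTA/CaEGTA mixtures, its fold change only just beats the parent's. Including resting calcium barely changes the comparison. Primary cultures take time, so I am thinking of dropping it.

Keep it until you have compared the pair with magnesium. Your buffer has none, whereas cytosol has roughly 0.5–1 mM free. Millimolar Mg²⁺ can increase calcium-free fluorescence severalfold without touching the maximum, and one substitution can greatly change that sensitivity. Your 15% could become a severalfold lead or disappear.

Match protein concentrations and use cytosolic pH. Measure the calcium-free and saturated signals with and without 1 mM free Mg²⁺, accounting for EGTA binding. Rank on R = Fsaturated/Fcalcium-free with magnesium, and see whether the order survives from 0.5 to 2 mM.

Next, refit Kd and the Hill coefficient n in magnesium. At resting calcium c, calculate θ = cⁿ/(Kdⁿ + cⁿ), then maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Check saturated brightness too, because a sensor with more range can be dimmer.

Only a few related sensors have been characterized this way, and gains vary with cell type. If yours remains competitive, test both in astrocytes with ATP and ionomycin.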